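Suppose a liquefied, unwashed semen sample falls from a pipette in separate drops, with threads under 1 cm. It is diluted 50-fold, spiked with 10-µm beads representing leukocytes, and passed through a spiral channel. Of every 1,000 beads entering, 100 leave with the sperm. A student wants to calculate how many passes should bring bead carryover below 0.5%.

The usual calculation raises first-pass retention to a power, which fails if retention changes. Each pass keeps a fraction c of the beads it receives, so n passes leave c1 × c2 × … × cn. In viscous semen, the early factors can approach one, apparently because gel displaces beads outward until recirculation clears it.

Here, threads under 1 cm indicate low viscosity, so no conditioning is expected and equal factors are a reasonable estimate. The product becomes 0.1^n, giving 1% after two passes and 0.1% after three. Run three and confirm with the usual final count.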